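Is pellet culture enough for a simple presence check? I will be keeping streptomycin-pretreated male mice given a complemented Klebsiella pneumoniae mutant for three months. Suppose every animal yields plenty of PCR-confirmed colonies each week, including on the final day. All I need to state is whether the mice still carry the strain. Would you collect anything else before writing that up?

No, the pellets are enough. Extra sampling matters when feces turn negative and someone wants to claim clearance or failed rescue, because in this model a strain can stay in the gut for months without detectable shedding. Your mice would be positive every week, right through the last day, so there is no negative result to misread. Repeatedly growing the confirmed strain from fresh pellets shows that it is still there, and dissection would add nothing to that answer. Give the sampling dates and the fraction of mice positive, and report continued carriage.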